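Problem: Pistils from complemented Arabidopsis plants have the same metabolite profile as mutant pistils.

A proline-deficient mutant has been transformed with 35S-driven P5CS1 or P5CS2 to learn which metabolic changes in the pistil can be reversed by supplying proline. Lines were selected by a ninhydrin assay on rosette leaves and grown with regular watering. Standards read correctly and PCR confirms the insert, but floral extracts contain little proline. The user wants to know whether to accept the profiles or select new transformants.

Likely cause: Expression of 35S-driven P5CS can be strong in rosettes and then drop around flowering, apparently through silencing. Profiles from such flowers cannot show what proline would reverse. New transformants may behave the same way, so rejecting each affected line can exhaust the collection.

Remedy: Keep the lines and try mild salt. Avoiding stress is customary in proline work, but here salt can return floral proline to about the level of unstressed wild type.

1. Sow wild type, untransformed mutant and transgenic mutant. Divide each into a salted group and a plain-water group.
2. Dissolve 5.84 g of NaCl per liter to make a 100 mM solution. Water the salted groups with it twice weekly, starting at the onset of flowering and continuing to the end. Include lines whose young leaves express strongly.
3. Collect only flowers that developed during treatment, matching their stages across groups.
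4. Examine pollen from salted wild type. If it is no longer normal, reduce the concentration.
5. Measure free proline in at least three inflorescence samples from each group. Proceed only if salted transgenics lie clearly above salted mutants and near unstressed wild type.
6. Assay dissected pistils too, because recovery in the whole inflorescence does not guarantee recovery in each tissue.
7. Stain a promoter-GUS reporter grown both ways to see whether salt has changed where the promoter acts.
8. Compare the profiles of salted transgenics with those of salted untransformed mutants. Salt induces native P5CS1 and affects metabolism in its own right, so an unsalted control alone would confuse treatment with transgene.

Limits: This treatment rests on a single group's work. Its mechanism is unknown and the schedule may not be the best one, which makes step 5 essential. Do not expect it to revive unrelated transgenes, and omit it for lines whose flowers retain high expression and proline on plain water.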